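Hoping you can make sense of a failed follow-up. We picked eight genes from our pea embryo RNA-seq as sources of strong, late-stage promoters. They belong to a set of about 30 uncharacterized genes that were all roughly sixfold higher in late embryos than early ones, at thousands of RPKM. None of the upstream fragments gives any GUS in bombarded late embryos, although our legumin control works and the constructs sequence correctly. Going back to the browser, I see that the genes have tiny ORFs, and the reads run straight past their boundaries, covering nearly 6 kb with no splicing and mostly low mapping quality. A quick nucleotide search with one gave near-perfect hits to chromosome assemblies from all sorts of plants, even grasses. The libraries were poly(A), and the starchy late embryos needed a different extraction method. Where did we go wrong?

Your genes are almost certainly spurious annotations within ribosomal DNA. The 18S, 5.8S and 25S region spans nearly 6 kb, is unspliced and highly repeated, and its rRNA sequences are conserved across plants. Some rRNA always survives poly(A) selection, and the different extraction probably increased carryover, lifting all 30 together. These repeats are transcribed by polymerase I, so your fragments wouldn't be expected to drive GUS.

To confirm, run the whole region through barrnap or Rfam, which will also help distinguish nuclear from organellar rRNA. Then measure each library's rRNA fraction with SortMeRNA. I'd expect it to be roughly sixfold higher in late embryos.

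The data are probably still good for choosing promoters:

- Remove rRNA reads and the overlapping gene models, recount, and rerun DESeq2.
- Choose abundant genes with unique mapping, clear transcript boundaries and credible protein homologs. Check that legumin and vicilin behave as expected.
- Validate by RT-qPCR, using one extraction method that tolerates starch, such as CTAB with LiCl, for both stages. Stage and method are currently confounded.
- Clone about 1.5 to 2 kb upstream of the start codon, retaining the 5′ UTR.

Resequence only if too few useful reads remain, roughly under 10 million per library. If you need a promoter soon, your working legumin or bean phaseolin is a sound fallback.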